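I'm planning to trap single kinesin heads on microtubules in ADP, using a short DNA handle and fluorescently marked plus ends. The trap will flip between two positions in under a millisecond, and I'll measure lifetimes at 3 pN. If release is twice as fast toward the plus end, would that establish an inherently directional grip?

Misassigned polarity would be most people's first concern, but your end labels cover that.

I would look at how quickly the load appears. A bond given little time to adjust may break by a different route, so its lifetime can reflect the onset as well as the force being held.

Your flip supplies such an onset. In a dynein stalk and binding-domain fragment, trap jumps create an asymmetry that slow pulling doesn't show, possibly because of the loading spike. For kinesin this is only a suspicion, of unknown size and sign, but some of your twofold difference could belong to the method.

Test for dependence on loading history before calling the grip inherently directional. On the same preparation, hold the trap still and ramp the stage at about 5–6 pN/s, keeping attachments that begin unloaded. Your handle adds compliance, so fit the actual loading rate over the final 200 ms. Convert ruptures to release rates and overlay the two methods for each direction. Agreement would support your claim, while disagreement means reporting a protocol-dependent asymmetry.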